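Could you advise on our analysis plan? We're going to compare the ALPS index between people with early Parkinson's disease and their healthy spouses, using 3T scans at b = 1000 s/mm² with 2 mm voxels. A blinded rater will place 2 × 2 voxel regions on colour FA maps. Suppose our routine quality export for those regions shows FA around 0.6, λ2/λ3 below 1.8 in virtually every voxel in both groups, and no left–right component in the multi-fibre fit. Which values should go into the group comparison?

A voxel's colour shows only its dominant diffusion direction, so ordinary regions can include voxels whose two radial diffusivities are very unequal. Where regions contain voxels with λ2/λ3 above 1.8, placing them to avoid those voxels tends to lower ALPS, and both versions need reporting.

Your export shows virtually no such voxels in either group, so there is nothing to avoid. Keep the rater's placements, calculate (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc) for each hemisphere, and use those ordinary values to compare patients with spouses.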